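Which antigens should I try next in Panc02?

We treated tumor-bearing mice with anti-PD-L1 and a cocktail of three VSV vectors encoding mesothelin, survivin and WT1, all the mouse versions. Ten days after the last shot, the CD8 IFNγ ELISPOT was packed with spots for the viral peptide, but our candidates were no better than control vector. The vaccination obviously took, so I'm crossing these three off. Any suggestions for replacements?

Plates like yours can arise because antiviral cells peak early, while self-antigen responses may take weeks to become detectable, particularly when vectors share a dose. Keep all three for now.

Repeat with a harvest about 30 days after the last shot, alongside same-day control vector mice given equal total virus and antibody. Keep anything with a specific response above those controls, and retry the rest individually at full dose, also late. This delay isn't established across models, so include another day 10 group to see whether your counts climb.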